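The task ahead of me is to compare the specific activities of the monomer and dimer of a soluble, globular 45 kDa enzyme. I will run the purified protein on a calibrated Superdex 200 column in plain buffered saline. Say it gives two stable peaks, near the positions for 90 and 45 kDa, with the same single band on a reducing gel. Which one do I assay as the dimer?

The earlier one is the natural choice. Is there any reason to distrust it? The case I would worry about is human VDAC1 in circularized cMSP1D1 nanodiscs, where this same resin releases particles with two copies after those with one. Mostly one-copy discs built with the smaller cMSP1D1ΔH5 turn up at about that later position as well. For such samples, I would isolate each peak and count the copies by cryo-EM.

Those particles, though, are made of lipid and scaffold as well as the protein of interest, and the column responds to the size and shape of the whole assembly. My enzyme is globular and sits in saline by itself. It has no belt or bilayer whose amount or shape could offset a second subunit. Joining two copies makes a larger particle, and positions near 90 and 45 kDa are just what that predicts.

There is no call for microscopy here. I will assay the earlier peak as dimer and the later as monomer, normalizing both rates to the mass of protein.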